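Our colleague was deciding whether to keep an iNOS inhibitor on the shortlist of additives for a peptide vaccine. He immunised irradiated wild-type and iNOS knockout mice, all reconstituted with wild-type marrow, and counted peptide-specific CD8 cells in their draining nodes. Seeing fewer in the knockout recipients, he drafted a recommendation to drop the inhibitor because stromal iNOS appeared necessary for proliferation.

The recommendation is premature. Unlike intact knockouts, irradiated knockout recipients can fail to trap lymphocytes in inflamed nodes, making a suppressive enzyme look helpful. Evidence for this is slim, so he should test it directly. He needs immunised and unimmunised mice for each chimera and both unirradiated genotypes. Within each group, he should divide immunised by unimmunised geometric mean node counts, for total cells and bystanders. If knockout recipients remain near one while controls swell, his counts cannot justify dropping the inhibitor. Interpreting them requires comparable swelling and agreement with intact mice.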